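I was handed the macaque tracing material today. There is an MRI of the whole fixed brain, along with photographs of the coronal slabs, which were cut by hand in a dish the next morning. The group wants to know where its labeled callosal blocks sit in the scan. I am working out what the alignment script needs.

Nothing held the halves together in that dish except their own connections. If they splayed and slid lengthwise, no single gentle surface will match both. I'll build two 3D hemisphere masks and fit each independently. Each final pass must optimize sparse displacements in all three directions at once, because sideways warping cannot repair wrong depth. I'll allow about 7 mm, borrowing from human brains, where 3 mm can fall short. Then I'll compute wT_left + (1 − w)T_right, easing w from one to zero through the callosum. The sliding is only inferred, so I'll check separate landmarks.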